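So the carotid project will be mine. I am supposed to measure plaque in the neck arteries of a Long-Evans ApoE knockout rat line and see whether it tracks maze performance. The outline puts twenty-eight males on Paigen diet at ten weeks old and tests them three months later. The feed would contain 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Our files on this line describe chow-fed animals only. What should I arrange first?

Before booking the maze, I need to know that the rats will live to run it. This recipe kills young male Sprague Dawley ApoE em1Sage knockouts in around two weeks, though the picture is mixed across labs. I cannot assume either harm or safety for a Long-Evans line. Mine also lack ApoE, and if they respond alike, I could lose all twenty-eight before testing.

Chow records cannot settle that. I will put three or four ten-week-old knockout males on the feed for no less than four weeks, with matched males on chow. I will need approved humane endpoints and a rota for checking breathing and activity twice daily, including weekends. I should not expect advance warning.

A death or any distress ends the feeding. I would euthanize rats meeting endpoints, get necropsies done promptly, and put a 15% fat Paigen recipe through the same trial.

If everyone stays well, I will start the cohort with chow-fed knockout controls and keep watching for later deaths. Today I will request the pilot animals.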